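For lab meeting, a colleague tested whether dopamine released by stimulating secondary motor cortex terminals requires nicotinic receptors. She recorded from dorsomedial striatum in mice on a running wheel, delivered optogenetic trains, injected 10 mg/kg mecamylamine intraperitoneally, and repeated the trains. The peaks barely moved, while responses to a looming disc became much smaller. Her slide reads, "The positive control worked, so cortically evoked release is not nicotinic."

She should repeat the test with mecamylamine infused through an optofluid cannula at the spot where she stimulates and records. Her present pattern can arise even when the cortical response is substantially nicotinic, because a systemic dose sufficient for visual responses can fail against optogenetic drive. Local delivery can remove more than half of that same signal.

Once she has mice with infusion access, she should record about 7.5 minutes of baseline, stimulating every 30 seconds. She should then pump in fresh, filtered drug at 2 µg/µL in sterile saline for 10 minutes at 0.06 µL/min and record again. Each mouse also needs a counterbalanced saline day. The quantity to compare within animals is the post-infusion peak as a percentage of baseline, with both recordings on one scale.

These settings are only a starting point, and this concentration may affect NMDA receptors, so she should check that evoked acetylcholine is preserved. For now, her slide should say that systemic dosing had little effect and nicotinic dependence remains unresolved.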